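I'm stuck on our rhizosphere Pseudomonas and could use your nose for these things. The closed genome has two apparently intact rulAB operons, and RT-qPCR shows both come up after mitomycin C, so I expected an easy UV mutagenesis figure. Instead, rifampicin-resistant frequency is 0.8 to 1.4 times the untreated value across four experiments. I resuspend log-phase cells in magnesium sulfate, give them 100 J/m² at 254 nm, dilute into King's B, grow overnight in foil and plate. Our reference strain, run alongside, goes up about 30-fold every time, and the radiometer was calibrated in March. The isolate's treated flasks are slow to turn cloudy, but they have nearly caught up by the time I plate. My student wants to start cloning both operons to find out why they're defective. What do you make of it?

I'd hold off cloning, because a negative at 100 J/m² alone says little about those operons. The slow regrowth suggests that this dose is killing far more of the isolate than of the reference, and even strains with several rulAB copies can be UV-sensitive. If only a few thousand cells survive per flask, they may include no induced mutants, and overnight growth hides that bottleneck.

Try 0, 2, 5, 10, 25, 50 and 100 J/m², plating immediately for survival and scoring mutants at every dose. Go lower if 2 still kills heavily or gives the strongest response. Compare strains at 10 to 50% survival, carry at least ten million survivors into each flask, and grow to equal density.

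If the kill is steep, watch for lysis, since an induced prophage or tailocin could explain it. If mutagenesis stays flat even at low doses with good survival, check rulAB induction after UV itself, then introduce a known functional rulAB. Rescue would justify your student's cloning, because transcripts alone don't establish an active polymerase.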